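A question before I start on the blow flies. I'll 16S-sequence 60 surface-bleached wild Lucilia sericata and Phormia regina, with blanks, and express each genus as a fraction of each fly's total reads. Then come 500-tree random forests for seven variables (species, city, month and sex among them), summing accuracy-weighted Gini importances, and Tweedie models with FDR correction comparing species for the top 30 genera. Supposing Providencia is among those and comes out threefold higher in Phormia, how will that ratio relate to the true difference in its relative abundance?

On its face, the ratio estimates how much larger Providencia's average share of reads is in Phormia than in Lucilia. Could keeping only 30 genera distort that? It would if you rescaled those 30 to sum to one, because the denominator would then depend on what you discarded. Your fractions use each fly's total reads, so Providencia's values, and its fitted ratio, are identical whether you model 30 genera or all of them. The shortlist only limits which other differences you get to see.

Choosing and testing on the same flies can flatter a genus that scrapes in on a lucky species difference. But species is only one of seven contributions to the ranking, and Gini importance favours widely present, variable genera. Providencia is a common blow fly associate, so it would probably make the list anyway, leaving little room for that inflation.

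The straightforward reading holds. Threefold is a reasonable estimate of the true difference in relative abundance, within the confidence interval from your Tweedie model.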